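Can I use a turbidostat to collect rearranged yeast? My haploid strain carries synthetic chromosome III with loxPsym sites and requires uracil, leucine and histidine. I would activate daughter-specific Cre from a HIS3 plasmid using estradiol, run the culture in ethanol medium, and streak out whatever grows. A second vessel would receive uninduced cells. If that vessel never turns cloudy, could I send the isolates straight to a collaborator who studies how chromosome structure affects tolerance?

Genotype them first. In haploid synthetic XII yeast, this kind of induced shuffling, known as SCRaMbLE, followed by selection on 8% ethanol gives many colonies with no detectable rearrangement, even with a blank uninduced control. Only about a quarter show PCR changes. That figure isn't established for chromosome III or continuous culture, but the same behavior would leave your collaborator studying unchanged chromosomes.

1. Purify about 20 random isolates and retest them on ethanol beside the parent. Isolates from one vessel can be siblings, so don't count them as independent events.
2. Compare their PCR products across loxPsym sites with the parent's.
3. If tolerance disappears, strengthen the selection. If nearly all remain tolerant and show changes, continue and confirm each keeper.
4. If many look parental, sequence several at random. Finding rearrangements means your PCR panel needs improving. Finding none means you should genotype every candidate or add reporter selection.
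5. For an overall fraction, use p + (1 − p)q, with p the PCR-changed share and q the rearranged share of sequenced negatives. Include counts and uncertainty.

Should you need enrichment, try a heritable Cre reporter first. Arrange URA3 and LEU2 convergently, without start codons, between oppositely oriented wild-type loxP sites. A single upstream promoter and start codon should drive URA3 initially, so that inversion permits growth without leucine. Carry it on a plasmid, because HO, the usual integration site, holds an essential tRNA gene in synthetic III strains.

Induce with 1 µM estradiol, starting with 8 hours, and select for three days on leucine-free medium with 8% ethanol. In the synthetic XII strain, the integrated reporter gives few colonies, most or all rearranged. Repeat the check above to see how your version performs.

Your collaborator should map any suspected tolerance change by backcrossing and recreate it in the parent. Since the reporter shows only that Cre acted, ship just the clones whose rearrangements you have confirmed.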